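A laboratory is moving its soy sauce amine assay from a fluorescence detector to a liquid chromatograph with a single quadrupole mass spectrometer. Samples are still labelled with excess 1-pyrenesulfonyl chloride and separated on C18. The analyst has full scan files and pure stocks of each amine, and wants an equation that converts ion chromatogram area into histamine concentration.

Start with what reaches the column. A linear polyamine yields one fully labelled product, whereas histamine can yield three widely separated ones, apparently isomers. Each carries two pyrenes, shows excimer fluorescence and appears near m/z 640. Changing detectors leaves this mixture intact.

Let histamine at concentration C divide into fractions f₁, f₂ and f₃, with response factors k₁, k₂ and k₃. Each area is then Aᵢ = kᵢfᵢC. A single peak loses signal and misreads C whenever its fraction differs between sample and standard. Adding the areas gives

S = (k₁f₁ + k₂f₂ + k₃f₃)C.

Because the fractions total one, similar response factors reduce this to S ≈ kC, however the histamine divides.

Therefore, inject labelled histamine alone and extract m/z 640 across the entire gradient, since the evidence for exactly three peaks is limited. Keep peaks that grow with concentration and are absent from the blank, including any just after cadaverine. Sum them in standards and samples alike.

Ionisation varies with solvent and matrix, so spike sample portions before extraction, plot S against added concentration, and calculate C = intercept/slope.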